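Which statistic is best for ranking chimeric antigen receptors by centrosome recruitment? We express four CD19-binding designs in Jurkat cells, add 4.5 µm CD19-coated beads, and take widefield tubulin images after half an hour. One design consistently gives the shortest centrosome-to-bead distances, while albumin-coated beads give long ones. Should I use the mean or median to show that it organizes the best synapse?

Neither will show that yet, because your winner could be the receptor that internalizes beads best. An engulfed bead can end up next to the centrosome with no synapse at the cell surface. Albumin beads do not control for this, since they may be taken up less.

I would rank the designs on flat CD19-coated glass, which cannot be swallowed. Fix at a matched time, stain tubulin and actin, and image random fields in roughly 0.2 µm steps. Include every cell, reaching 70 or more per design. Count a positive when both orthogonal views place the centrosome at the glass, in the middle of the contact. Use non-activating adhesive glass to set any cutoff, and report centrosome height over cell height, since your receptors may cause different amounts of spreading.

Efficient Jurkat uptake is a qualitative observation with anti-CD3 beads, so test your CD19 beads using z-stacks and a membrane marker. If engulfment is rare for all four designs, you can score the external beads. Until then, your images establish only proximity.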